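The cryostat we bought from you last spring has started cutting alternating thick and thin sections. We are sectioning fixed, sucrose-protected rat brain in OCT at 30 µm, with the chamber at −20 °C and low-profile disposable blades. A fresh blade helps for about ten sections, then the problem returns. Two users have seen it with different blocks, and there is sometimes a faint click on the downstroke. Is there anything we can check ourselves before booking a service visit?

Yes. Alternating thickness with a click most often means something is moving under the cutting load, and my first suspect is the blade clamp. Changing blades reclamps it, and a sharp edge needs less force, which would explain the brief improvement.

Lock the handwheel and remove the blade, wearing cut-resistant gloves. Following the manual, remove the pressure plate and clear any OCT or ice from it, the blade seat and the holder base. Wipe with absolute ethanol, dry completely and let everything cool again. Check that the plate isn't bent and that the low-profile insert, if your holder uses one, is fitted. The lever should tighten firmly before it runs out of travel.

Next, with the blade still out, tighten the holder base, lateral adjustment, angle lock, chuck clamp and specimen orientation head. Try rocking each, as none should move. The orientation lock is easy to overlook. Check that the block is firmly bonded to its chuck, too.

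If everything is tight, reset the clearance angle to the manual's recommendation, then increase it a degree at a time, since too shallow an angle makes the block rub and skip. Your −20 °C setting is reasonable, but give blocks 30 minutes to equilibrate and try −18 °C if they seem hard.

To test, cut 30 to 50 sections from a plain OCT block at 30 µm with a slow, even stroke. If only tissue misbehaves, look at mounting and temperature. Then remove the blade and block and turn the wheel. A click that persists, other than the normal advance or retraction sound, suggests an internal drive problem.

Book a visit if that click remains, a locked part still has play, or plain OCT still cuts unevenly, and stop using it if the wheel binds. Send us the serial number, purchase date and a short video with sound so we can check warranty cover and likely parts.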